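Weaken C–H bonds only slightly to form confined nanoribbons

In nanosecond REBO-II simulations of cyclic hydrocarbons inside a carbon nanotube at 3000 K, weakening C–H bonds produces good graphene nanoribbons only within a narrow window. With standard parameters, bound hydrogen blocks complete fusion, and practical experience is that further heating destabilizes the tube. Weakening the bonds generously is tempting, but slightly too much can make the carbon clump or close into cages.

One possible reason is that too little hydrogen remains bound to cap the edges, although hydrogen-free carbon can form a flat, defective ribbon. An untested alternative is that released hydrogen crowds the carbon against the wall.

Raise only the exponent β of the attractive C–H term, from 1.4344 to 1.54 Å⁻¹. Ribbon windows lie within roughly 1.50–1.56 but vary with precursor, and even 1.55 can give a cage. Judge products by both hexagon count and the guest atoms' mean distance from their best-fit plane, since cages also contain hexagons. Keep all hydrogen in the system, though this recipe has not been compared with gradual removal.

The change lowers the isolated C–H bond energy from about 4.5 to 3.8 eV and is tuned to a known product, so do not infer real rates, mechanisms or product preferences from it.

The setting is established for five-membered, six-membered and fused rings run for 1 ns in a periodic, 3 nm long (18,0) tube. It assumes about 33 guest carbons per nanometer, kept off the wall by an added Lennard-Jones interaction. Overshooting does not always produce cages: bare five-membered rings mixed with hydrogen gas avoid them, yet still have a narrow window.

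Under other conditions the window may shift, so compare β = 1.4344, 1.54 and 1.60 using the same three starting packings. Keep the lowest value that repeatedly gives flat ribbons. If none does, scan in steps of 0.01 between a value that leaves hydrogen-rich fragments and one that gives clumped or curled carbon. If all three stall, rerun without hydrogen, and try higher β only if that run fuses. This comparison can detect overshooting but cannot explain it.

Keep standard REBO-II for near-equilibrium hydrocarbon geometries and bond energies, which it was fitted to reproduce, and for hydrogen-free carbon, where this exponent has no effect. To turn confined hydrocarbons into ribbons within a nanosecond, use β = 1.54 Å⁻¹. Lower it in steps of 0.01 if the fused carbon clumps or curls, and raise it if hydrogen-rich fragments persist.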